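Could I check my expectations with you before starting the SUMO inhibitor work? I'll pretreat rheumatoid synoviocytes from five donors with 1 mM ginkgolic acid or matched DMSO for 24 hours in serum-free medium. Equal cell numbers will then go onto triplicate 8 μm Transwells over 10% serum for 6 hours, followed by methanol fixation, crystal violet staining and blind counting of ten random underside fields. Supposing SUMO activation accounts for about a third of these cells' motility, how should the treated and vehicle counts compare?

If SUMO activation supplies a third of motility, complete and selective inhibition should leave treated counts at about two thirds of vehicle. That assumes the cells are healthy when they reach the filter, so I need to consider what the pretreatment does to them.

Ginkgolic acid inhibits the SUMO-activating enzyme at low micromolar concentrations in biochemical assays and is usually applied to cells at roughly 10 to 100 μM, with toxicity often appearing towards the upper end. The planned 1 mM is ten to a hundred times that. The molecule is a salicylic acid with a long hydrocarbon tail, so it enters membranes, uncouples mitochondria and behaves like a detergent at high concentrations. Serum-free medium offers no albumin to bind it. Some may precipitate, but that would still leave the cells in a saturated solution for 24 hours.

Could toxicity be large enough to change the answer? Disabling just a third of the seeded cells would mimic the entire predicted effect, and here I expect most to die or detach. Seeding equal numbers won't rescue the comparison, because even survivors that exclude dye are likely to attach and crawl poorly. Slower division worries me much less, since synoviocytes barely multiply in six hours.

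I therefore expect treated counts near zero, far below two thirds of vehicle, if enough cells can be recovered to seed at all. That would say nothing about SUMO's role in motility. I'd check whether 1 mM was meant to be the stock concentration, then titrate roughly 1 to 50 μM in the same medium, choosing a dose that reduces SUMO conjugates on a blot while preserving viability, ATP and attachment through the full 30 hours. Only then would I expect a drop of up to a third, which I'd confirm with TAK-981 or SAE1/UBA2 knockdown.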